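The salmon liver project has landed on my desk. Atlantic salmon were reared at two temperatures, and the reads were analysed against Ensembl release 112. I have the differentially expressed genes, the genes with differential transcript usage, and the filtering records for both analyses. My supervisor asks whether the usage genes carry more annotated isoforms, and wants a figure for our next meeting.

My instinct is to count transcript identifiers and draw a bar for each list's mean. But counts in this annotation go no higher than ten, so a gene listed with ten might deserve more. If transcripts were dropped, the richer list probably lost most, and my bars would sit too close together. A technical cap is only suspected. I'll verify the endpoint in the complete file and see whether any available long reads take those genes beyond it.

The figure will be a histogram ending in "10 or more", with each list's percentage in that bin printed beside it. For means, I'll keep only genes with nine or fewer transcripts, applying that rule to both lists and the background. The caption must state that restriction, because trimming doesn't restore missing isoforms. The temperature analyses themselves keep their ten-transcript genes.

Usage requires two or more isoforms, so I'll draw comparison genes from those passing the usage filters. Then I'll do an expression-stratified permutation Wilcoxon test twice, omitting the tens and then tying them at the highest rank. If the verdict changes, I'll tell my supervisor it hinges on uncertain counts.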